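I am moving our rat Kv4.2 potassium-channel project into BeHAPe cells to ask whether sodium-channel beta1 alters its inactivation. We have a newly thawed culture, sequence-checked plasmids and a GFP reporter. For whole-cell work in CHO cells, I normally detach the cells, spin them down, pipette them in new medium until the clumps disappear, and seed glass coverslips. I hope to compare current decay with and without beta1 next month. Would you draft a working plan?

A quick attempt with your CHO routine could wrongly suggest that these transfectants cannot be recorded. New medium and repeated pipetting both raise blebs on BeHAPe cells, sometimes preventing gigaohm seals entirely. Adding beta1 will not repair this defect, which is probably an off-target mutation. The biggest gains come from changing the medium and reducing shear.

1. Set aside a flask now in IMDM with 10% serum. Once it is confluent, give it seven more days. Pass its medium through a 0.22 µm filter and store this conditioned medium at 4°C.
2. Meanwhile, collect the larger, more easily patched diploid cells by forward and side scatter. Leave out Hoechst, which is toxic to them.
3. Reverse-transfect with your plasmids and GFP. Roughly three cells in ten should turn green.
4. One day later, detach with Versene, and do both the wash and the resuspension in conditioned medium.
5. Strain at once through 10 µm nylon mesh, followed by only sparing, gentle pipetting. Standard 35–40 µm strainers are too coarse to remove small clumps.
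6. Distribute several dilutions in conditioned medium among 35 mm tissue-culture dishes, aiming for lone cells next morning. Plastic is the established surface, so test your coverslips before relying on them.
7. Patch after 12–16 hours, or 24 at most, and 36–48 hours after transfection.
8. Bring out one dish at a time, and complete everything within about 30 minutes of adding bath solution.
9. Pick smooth cells with matched fluorescence, and set recording criteria suited to Kv4.2. You can compare decay kinetics, but selecting by expression means that current density cannot report trafficking.

Some cells will still bleb. If most do, review the medium, your pipetting and the time in bath. The support is qualitative and from a single group, and neither Versene nor the overnight rest is proven better than alternatives. Let a first session tell you how many recordings a day is realistic.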